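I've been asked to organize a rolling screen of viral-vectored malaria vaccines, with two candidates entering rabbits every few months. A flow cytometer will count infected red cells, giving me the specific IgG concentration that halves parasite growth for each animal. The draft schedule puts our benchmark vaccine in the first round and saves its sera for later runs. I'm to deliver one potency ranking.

A quick league table could credit candidates for differences between rounds. Rabbit cohorts given one vectored malaria vaccine can differ two- to threefold in potency, even with earlier sera remeasured. The evidence is thin, but I can't assume a cytometer removes the problem.

Every round therefore needs its own benchmark group, on the original regimen, randomized from the same batch as the candidates and negative controls. I'll match bleed timing and assay each round together. Saved sera will monitor the assay, and I'll score each candidate only against its own round's benchmark.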